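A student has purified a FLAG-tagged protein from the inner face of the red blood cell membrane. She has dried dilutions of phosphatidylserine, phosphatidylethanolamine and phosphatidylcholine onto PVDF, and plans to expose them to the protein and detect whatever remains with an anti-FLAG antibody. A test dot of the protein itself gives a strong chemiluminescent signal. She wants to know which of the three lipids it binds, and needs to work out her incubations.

The procedure follows from what makes a spot visible.

1. Signal requires retained protein, which requires accessible lipid. Bare PVDF also adsorbs protein, so a blocker is necessary.
2. Lipid head groups project less than about 1.5 nm, while BSA is several nanometres across. Blocker that arrives first could cover them, making a real ligand look blank.
3. Test protein that arrives together with the blocker can compete for those head groups while they are still exposed.
4. The background should remain low, because 3% BSA is 30 mg/mL. Against 1–5 µg/mL of test protein, that is a 6,000- to 30,000-fold excess by mass.

She should therefore mix her protein at that concentration into fresh 3% BSA in PBS with 0.1% Tween 20, and immerse the dried membrane without pre-blocking. After rocking it for 1.5 hours at room temperature, she can wash and detect the tag.

The masking explanation is unproven, and the benefit has been examined for few proteins. She can test both orders with matched protein incubations and one exposure, and should confirm any new interaction by liposome sedimentation.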